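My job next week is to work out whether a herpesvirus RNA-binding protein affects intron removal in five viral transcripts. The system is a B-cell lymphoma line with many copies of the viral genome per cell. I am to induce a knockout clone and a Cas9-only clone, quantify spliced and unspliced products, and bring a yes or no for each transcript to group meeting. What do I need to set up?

A quick "no" could mistake a comparison of little protein against none for a test of the normal amount. Cas9-only clones of BCBL-1, a line of this kind, make far less ORF57 after induction than their parent and still support lytic replication. If my control is similarly low, and if some introns respond only to higher amounts, I would miss them.

So I need the uncloned parent, induced on the same day. I'll titrate its lysate on the blot beside both clones and include an induction marker. For all three I'll calculate spliced product over total product, covering my five transcripts and a few established targets.

Should the control be weak and the parent alone differ from the knockout, I'll try stepwise re-expression up to the parent's level, then replace the control if splicing follows. Should the control be normal, or all three agree, I'll try depleting the protein abruptly in the parent. If other factors are covering for the knockout, my blot won't tell me.

I'll thaw the parent now and mark unchanged transcripts as pending until those checks are done.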